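A binding protein whose melting temperature doesn't rise with a compound is easily dismissed as not binding it. Yet repeated dialysis can reveal binding, probably by removing ligand picked up in the producing cells. Material taken from an organism may arrive already holding what you meant to give it.

Exercise.

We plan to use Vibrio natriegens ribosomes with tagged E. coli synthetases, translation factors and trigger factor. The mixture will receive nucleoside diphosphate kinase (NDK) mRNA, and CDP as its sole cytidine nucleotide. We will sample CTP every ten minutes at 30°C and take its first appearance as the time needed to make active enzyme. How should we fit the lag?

Solution. The fit assumes an empty starting state, but an inherited supply acts before anything new is made. Host NDK would be the counterpart of the retained ligand. It would produce CTP from the outset, shortening the apparent lag and making synthesis seem too fast. E. coli components can carry it, while the Vibrio ribosomes are only suspects. Assay each for ATP formation from ADP and CTP, including a no-CTP control.

Further purification alone may not suffice here, because trigger factor can stay rich in NDK activity afterwards. Omit this nonessential chaperone. Give the other proteins two stringent affinity passes, and try two ribosome washes with 0.33 M KCl and 1% Triton X-100. Check translation, which may weaken, and fit the lag only once a no-mRNA time course stays near the blank.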